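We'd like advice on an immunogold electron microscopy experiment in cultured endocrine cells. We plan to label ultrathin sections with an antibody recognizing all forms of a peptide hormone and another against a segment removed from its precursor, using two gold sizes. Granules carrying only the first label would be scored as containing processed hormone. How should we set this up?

Begin with cells that contain prohormone but no processed form detectable on a reducing blot. Label their sections beside yours with each antibody, matching preparation, imaging and scoring.

Absent precursor label needn't mean cleavage. In immunofluorescence of MDA-MB-231 cells, an antiserum to total TRAP, a phosphatase, stains vesicles that its precursor-loop counterpart misses even without detectable cleaved protein. Carryover to hormones or immunogold is unproven, hence the check.

If the control labels strongly and the discrepancy accompanies only cleavage, score granules provisionally as processed. Otherwise, or without that control, record them as hormone-positive, form unassigned.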